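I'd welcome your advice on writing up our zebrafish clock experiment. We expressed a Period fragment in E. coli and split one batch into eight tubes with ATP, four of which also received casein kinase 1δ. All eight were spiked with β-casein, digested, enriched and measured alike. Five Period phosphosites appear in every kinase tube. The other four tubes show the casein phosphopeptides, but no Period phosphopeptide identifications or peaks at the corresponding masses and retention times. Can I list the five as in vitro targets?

Go ahead and list all five as in vitro targets of your kinase preparation. The worry with a bacterially expressed substrate is that it can show phosphosites even when no kinase is added. Because such sites turn up erratically, a list based on kinase reactions alone, or on a single control, can overcount considerably.

Your four tubes without kinase settle that question. They contained the same batch and ATP, went through the same processing, and gave no signal even at the level of extracted peaks. The casein shows that enrichment and detection worked in them. There is no background to subtract and no reason to repeat the experiment.

Prepare the usual table of residues, supporting peptides and localisation scores, and put the detection counts for both conditions beside each site. State your sequence coverage, since unobserved regions could hold further targets, and leave claims about living fish for cellular experiments. Background is inconsistent from one laboratory or preparation to another, so run the same check when you purify a fresh batch.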